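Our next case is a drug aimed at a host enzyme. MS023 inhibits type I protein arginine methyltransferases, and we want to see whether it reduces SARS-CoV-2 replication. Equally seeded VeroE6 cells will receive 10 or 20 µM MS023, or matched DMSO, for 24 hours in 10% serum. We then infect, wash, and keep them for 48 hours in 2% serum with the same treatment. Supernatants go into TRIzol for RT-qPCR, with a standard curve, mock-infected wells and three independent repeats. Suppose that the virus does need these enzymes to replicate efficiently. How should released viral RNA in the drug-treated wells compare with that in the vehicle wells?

We expect less viral RNA from the treated wells, probably with a larger fall at 20 µM unless inhibition is already saturated. Could three days of drug simply leave us fewer cells to make virus? To mimic a severalfold fall, it would have to remove most of them or badly impair them. MS023 is generally tolerated over a few days at these doses, and in 2% serum the monolayers grow slowly anyway, leaving little room for cell numbers to diverge. Modest slowing would also count for little against an effect compounded over several rounds of infection. Our expectation holds: released viral RNA should be lower with MS023 than with DMSO.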